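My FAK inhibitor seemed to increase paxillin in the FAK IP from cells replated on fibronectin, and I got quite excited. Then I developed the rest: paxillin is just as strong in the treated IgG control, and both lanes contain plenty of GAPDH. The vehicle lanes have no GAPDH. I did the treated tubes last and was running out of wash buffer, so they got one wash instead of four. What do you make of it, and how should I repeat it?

That increase is almost certainly lysate carried over from the single wash. Paxillin is just as strong without the FAK antibody, and GAPDH appears only in the underwashed tubes. This run can't tell you whether the inhibitor changes binding, and subtracting the IgG signal won't rescue it.

Your vehicle lanes suggest that four washes work, so repeat the same protocol with matched handling:

- Make enough cold buffer for four 1 mL washes per tube, plus spare. For four tubes, 25 mL is comfortable. Include protease and phosphatase inhibitors.
- Match the time on fibronectin, protein input, antibody and bead volume, with an IgG control for each condition.
- Take all tubes through each wash together, alternating vehicle and treated. Move the beads to fresh tubes at the last wash to leave behind protein stuck to the plastic.
- Blot inputs and IPs for FAK, paxillin and GAPDH, and check FAK pY397 in the inputs to confirm inhibition.

If you have spare frozen lysate from both conditions, try that first. Once GAPDH is absent and IgG paxillin is negligible, compare paxillin per recovered FAK across three independent experiments. Should the treated IgG stay dirty after four washes, spin the lysates again and preclear them with beads for 30 minutes.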